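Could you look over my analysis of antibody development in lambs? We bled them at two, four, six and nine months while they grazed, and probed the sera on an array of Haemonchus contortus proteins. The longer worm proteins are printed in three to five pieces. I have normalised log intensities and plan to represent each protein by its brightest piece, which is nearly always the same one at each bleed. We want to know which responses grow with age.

A piece that is high from the first bleed, perhaps saturated, can win every time while hiding rises in the others. A consistent winner therefore cannot validate your score.

For each lamb and protein, correlate every pair of pieces across bleeds, then average over pairs and lambs. Plot the pieces against age, especially for bright proteins that correlate no better than unreactive ones. If the top piece stays flat while others change, average all the log signals, including the top one, using identical pieces throughout. Report pieces separately too if that mean still looks flat.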